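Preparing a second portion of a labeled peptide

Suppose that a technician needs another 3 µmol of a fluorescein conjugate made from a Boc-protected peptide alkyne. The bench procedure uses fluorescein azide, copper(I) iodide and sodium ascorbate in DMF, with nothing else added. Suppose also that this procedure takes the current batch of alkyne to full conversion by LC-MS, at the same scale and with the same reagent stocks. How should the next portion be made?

Protection alone does not guarantee a click reaction. Boc-protected propargyl caspofungin can yield no triazole with fluorescein azide unless a ligand is supplied, and it couples well with 2,2′-bipyridine. That ligand therefore belongs in a first attempt on a similar peptide. Because the outcome varies among laboratories, you should check it against a tiny ligand-free reaction on your own material.

Here the material has already answered the question. The existing procedure converts this very batch completely, leaving no conversion for a ligand to add. Repeat the procedure unchanged, with the usual LC-MS monitoring.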